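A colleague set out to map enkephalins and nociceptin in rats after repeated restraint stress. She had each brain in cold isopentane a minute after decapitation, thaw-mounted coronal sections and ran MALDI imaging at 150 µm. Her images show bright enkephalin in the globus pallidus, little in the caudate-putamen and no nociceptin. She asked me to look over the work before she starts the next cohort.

Most people would freeze quickly, as she did, but even one minute does not preserve these peptides. Peptidases work until the tissue freezes and probably restart during thaw-mounting, so her blank regions may reflect degradation. Next time, she should inactivate the enzymes permanently: start heating each whole, fresh brain in a conductive stabilizer at 95 °C within a minute of decapitation, finish the cycle, and only then freeze. She can expect roughly two- to sixfold more signal for many intact peptides, and nociceptin may emerge. The slight flattening and small voids are tolerable at 150 µm.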